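What links a thin coating to a fading sensor? When diazonium salt and iodide flow over graphite, they deposit a film, but very slow flow deposits less. The reaction's own iodine probably gathers and intercepts the film-forming radicals.

A nickel-based glucose electrode, meanwhile, gives smaller signals on reuse, possibly because spent sugar occupies its surface. A gentle negative voltage between scans helps. Each process appears to be hindered by something it made.

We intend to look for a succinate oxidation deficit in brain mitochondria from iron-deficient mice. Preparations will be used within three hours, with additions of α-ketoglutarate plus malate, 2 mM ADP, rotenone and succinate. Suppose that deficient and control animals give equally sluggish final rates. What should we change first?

Nothing is washed out between these additions, so an inhibitory product could dominate the last rate.

- The radicals and the nickel surface correspond to complex II.
- Iodine and spent sugar correspond, probably, to oxaloacetate.
- Adequate flow and electrical cleaning correspond to chemical removal by glutamate.

Shared inhibition could make a deficient group look normal.

Change the first substrates, because their influence outlasts rotenone. With α-ketoglutarate, which favours oxaloacetate formation, brain succinate rates are at least 40% lower than with glutamate. Replace it with 10 mM glutamate, alongside 2 mM malate. After ADP and 10 mM pyruvate, add about 1.5 µM rotenone and 10 mM succinate. The rates should rise, and you can then test whether the groups differ.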